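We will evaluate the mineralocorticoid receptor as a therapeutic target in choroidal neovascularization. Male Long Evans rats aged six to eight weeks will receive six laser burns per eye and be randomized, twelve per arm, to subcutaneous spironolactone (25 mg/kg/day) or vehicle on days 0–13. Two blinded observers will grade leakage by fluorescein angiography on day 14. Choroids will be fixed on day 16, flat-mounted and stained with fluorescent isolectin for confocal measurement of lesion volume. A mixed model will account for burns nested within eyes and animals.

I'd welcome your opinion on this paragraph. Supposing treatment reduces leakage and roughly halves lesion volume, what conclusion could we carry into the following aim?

Once injected, spironolactone is rapidly converted to active metabolites, including canrenone, and blocks mineralocorticoid receptors throughout the body. It also antagonizes androgen receptors and has some progesterone receptor activity, so a hormonal effect deserves thought in young males. To explain a halving, though, lesion growth would have to depend heavily on those pathways, and this dose would have to alter them substantially. Some antiandrogen action is plausible, but mineralocorticoid blockade should be much more complete, and laser lesions grow readily in females, without male androgen levels. That makes sex hormone effects an unlikely main explanation.

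Next, follow the lesion to its final number. Dosing ends one day before angiography and three days before fixation, so some regrowth is possible, but that would shrink the difference rather than create it. Isolectin then labels macrophages and microglia as well as endothelium, so part of the lost volume could be inflammatory cells. For them to explain it all, they would need to make up about half the stained volume and virtually disappear. Reduced fluorescein leakage also gives separate evidence that the vessels themselves changed. An endothelial marker and IBA1 on some flat-mounts would apportion the effect.

The paragraph is sound as written. With that result, you could carry forward that systemic spironolactone reduces laser-induced choroidal neovascularization and leakage, most likely through mineralocorticoid receptor blockade, which supports the receptor as a therapeutic target. Because dosing starts on the day of injury, describe this as suppression of lesion development, leaving regression of established lesions open. The following aim can reasonably ask which cells mediate the effect, using endothelial or myeloid receptor deletion in mice, with a selective antagonist such as eplerenone or finerenone to confirm the attribution.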